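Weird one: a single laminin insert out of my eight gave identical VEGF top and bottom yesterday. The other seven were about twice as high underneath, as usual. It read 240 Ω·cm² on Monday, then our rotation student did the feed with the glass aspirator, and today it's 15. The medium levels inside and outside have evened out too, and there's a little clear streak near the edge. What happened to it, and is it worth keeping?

The aspirator almost certainly scraped the monolayer and may have punctured the membrane. I'd drop that insert from the experiment. The streak is the tip's track, 15 Ω·cm² means essentially no barrier, and the leak let both VEGF and medium equalize. The levels evening out makes a puncture likely.

If you'd like to keep it as a spare:

1. Focus through the streak under phase contrast. A scrape leaves bare, continuous membrane, whereas a tear shows a slit or raised edge.
2. If you can't tell, hold the insert over a dry well with medium on top. Dripping within a few minutes points to a hole.
3. If it's torn, discard it or fix it and use the undamaged area for antibody testing.
4. If it's only scraped, keep feeding. It may close within a week or two, but the repaired patch will be less mature, so don't return it to the comparison.

Exclude yesterday's VEGF result and everything else since that feed, recording the reason as mechanical damage. Monday's reading stands. The other seven have normal ratios, so a quick look and their routine TEER are enough.

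For the next feed, show the student how to tilt the plate and remove apical medium with a P200 against the insert wall, leaving a little behind. The damaged insert is ideal for practice.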